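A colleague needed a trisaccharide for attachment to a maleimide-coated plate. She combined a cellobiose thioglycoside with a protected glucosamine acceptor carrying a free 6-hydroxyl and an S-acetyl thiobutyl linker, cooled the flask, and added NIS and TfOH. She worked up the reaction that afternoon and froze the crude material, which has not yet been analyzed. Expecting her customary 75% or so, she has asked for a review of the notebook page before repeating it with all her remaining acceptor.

Adding promoter to both partners is normal practice, but here it exposes a thioester to a reagent chosen for its attraction to sulfur. The linker probably reacts too, and the crude material may contain scarcely any trisaccharide. Substituting p-toluenesulfenyl chloride (p-TolSCl)/AgOTf in a premixed flask can fail just as badly. What matters is that the donor exhausts the promoter before meeting the acceptor, which can raise the yield to around 70%.

She should postpone the large run and repeat on a small scale, taking the donor as one equivalent. The donor is stirred alone for 30 minutes with activated 4 Å sieves in dry dichloromethane at 0.1 M, then cooled to −78 °C. Three equivalents of AgOTf in 1:1 ether/dichloromethane go directly into the solution. After five minutes, exactly 1.0 equivalent of p-TolSCl follows by microsyringe, so that none is left over to damage the linker.

The color should disappear in seconds, and the donor spot on TLC usually within ten minutes. Both must happen before she proceeds, and if they do not, she should examine her reagents. The acceptor, 0.9 equivalent in dichloromethane, is then run slowly down the cold glass. The mixture is warmed to −20 °C over an hour, quenched with diisopropylethylamine once the acceptor has gone, and passed through Celite.

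A vanished acceptor spot does not establish coupling. Both this run and her frozen sample need checking for the expected mass, and any isolated product should show S-acetyl signals near 2.3 ppm in proton NMR and 195 ppm in carbon NMR.

Those checks matter because the precedent is slim and the side reaction has not been directly demonstrated. She should plan on 50% until she has an isolated yield. If the activated donor proves too short-lived, she can introduce the sulfur later or turn to an imidate.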